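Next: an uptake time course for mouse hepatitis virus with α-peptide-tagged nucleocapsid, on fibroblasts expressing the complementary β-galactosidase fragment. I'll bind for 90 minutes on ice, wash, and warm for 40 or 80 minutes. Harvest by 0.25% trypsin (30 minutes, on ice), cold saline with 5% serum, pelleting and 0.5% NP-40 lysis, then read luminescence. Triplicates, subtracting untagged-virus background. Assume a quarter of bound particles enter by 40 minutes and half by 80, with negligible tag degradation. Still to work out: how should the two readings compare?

Let's follow the tag through the experiment. Trypsin removes virus left outside, the pellet keeps what has entered, and NP-40 opens both cells and viral envelopes. The α-peptide can then meet its partner whether the particle had fused or was still in an endosome. With the cellular fragment in excess, we're measuring total protected tag, which should accumulate with uptake.

Our main worry is whether cold trypsin strips the surface well enough, because subtracting untagged virus won't correct for tagged particles left attached. Suppose a fraction f survives stripping. Our ratio becomes (0.5 + 0.5f)/(0.25 + 0.75f), which is about 1.8 if 5% remains and 1.7 if 10% remains. We'd need 20% left behind to bring it down to 1.5. Trypsin is slower on ice, but 0.25% for half an hour is a generous treatment, with exposed spike and receptor both available to cut, so a small residue is likelier. A well kept on ice throughout and then trypsinised would measure it.

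Could carried-over trypsin digest the tag after lysis? Serum inhibits it, and pelleting removes most of the liquid. Any small remaining loss should affect both samples in similar proportion.

We might also ask whether nucleocapsid delivered early gets a head start on complementation, favouring the 80-minute sample. That would matter if we read the lysates before complementation had got far. But both samples already have time for fused particles to complement, and the same adequate incubation after lysis lets the remaining tag catch up, so we'd expect little distortion.

So we should expect the background-subtracted 80-minute reading to be about twice the 40-minute reading, perhaps slightly less because of residual surface virus. That increase reports internalisation, including particles that have not yet fused.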